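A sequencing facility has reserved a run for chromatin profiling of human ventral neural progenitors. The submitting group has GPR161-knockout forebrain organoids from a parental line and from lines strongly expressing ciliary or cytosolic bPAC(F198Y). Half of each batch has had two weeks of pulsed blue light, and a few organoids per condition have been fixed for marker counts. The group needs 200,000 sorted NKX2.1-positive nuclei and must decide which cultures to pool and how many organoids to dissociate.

Draw the material from the parental knockout and leave out both illuminated bPAC lines. The lit cytosolic cultures may look like spare ventral tissue, because cytosolic cAMP is often thought to leave Hedgehog signalling alone. Yet sustained cAMP production in either compartment suppresses ventralisation in these organoids. Budgeting them at the parental yield could leave the run short of nuclei, and those recovered would come from cAMP-treated tissue.

1. Order the sources by cyclase activity. The parent comes first, lit or dark. Dark F198Y lines come next, with similar or somewhat lower ventral content. The two lit bPAC lines come last.

2. Review any forskolin pilot. Rescue by continuous 500 nM forskolin is further reason to expect dorsalisation from the cytosolic enzyme.

3. Check the handling records. Reserve dark lines should have been handled under 660 nm light. Compare them with the parent, and compare lit with dark parental cultures for damage from illumination.

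4. Stain the fixed siblings. Count NKX2.1 and NKX2.2 directly and score PAX6 separately, because low PAX6 does not guarantee high ventral content.

5. Establish the region with FOXA2 and GSX2. GPR161 loss can produce FOXA2-positive, hypothalamus-like tissue, so NKX2.1 alone does not justify labelling the dataset as ganglionic eminence.

6. Calculate the number of organoids as 200,000 divided by the product of nuclei per organoid, NKX2.1-positive fraction and fractional recovery after sorting. Use values from the condition being harvested, round up and add a reserve.

The evidence for cytosolic rescue is limited, and some ventral cells may persist in either lit line. The sibling counts will show how many. Weaker expression or brief stimulation might preserve ciliary specificity, but that would have to be demonstrated at the dose and duration used before a lit cytosolic culture could be counted as unaffected.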